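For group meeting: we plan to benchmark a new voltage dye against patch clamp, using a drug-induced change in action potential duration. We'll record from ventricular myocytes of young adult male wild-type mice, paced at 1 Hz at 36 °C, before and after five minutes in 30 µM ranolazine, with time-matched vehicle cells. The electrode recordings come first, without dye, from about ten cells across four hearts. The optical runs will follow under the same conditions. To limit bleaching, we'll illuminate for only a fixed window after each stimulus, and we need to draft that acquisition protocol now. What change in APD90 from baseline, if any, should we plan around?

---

The dye will report APD90 only if repolarization finishes while the light is on, so an unexpected lengthening would cost far more than an unexpected shortening. My first thought is that ranolazine blocks late sodium current and shortens the action potential. Its familiar opposing effect, block of IKr, should matter little in adult mouse ventricle.

But healthy young male myocytes have little late sodium current to remove, and predicting shortening also requires that the drug spare the currents that do repolarize them. These are mainly the transient outward, slowly inactivating and steady state potassium currents. At 30 µM ranolazine is not selective, and I can't assume it leaves them alone. Mouse APD90 falls on a shallow tail, where losing a little outward current can add considerable time. That makes prolongation plausible even without IKr.

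Rundown and temperature drift worry me less, because the exposure is brief and the vehicle cells would reveal them. Peak sodium current block should be limited at 1 Hz. Vehicle cells would not, however, reveal a window that clips only the treated action potentials. If each optical trace were normalized to its final frames, clipping could yield a believable but short APD90, and the dye would take the blame.

I would therefore plan around a possible prolongation, using roughly 25% as a placeholder, and would not count on shortening. My confidence in the direction is modest, and the size is a guess, with little net change quite possible. I'd draft the illumination to start just before the stimulus and last about 300 ms, or twice the longest baseline APD90 if that is greater. Since the electrode recordings come first, I'd finalize the window from the slowest treated cell, leaving a stretch of flat baseline after it repolarizes.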